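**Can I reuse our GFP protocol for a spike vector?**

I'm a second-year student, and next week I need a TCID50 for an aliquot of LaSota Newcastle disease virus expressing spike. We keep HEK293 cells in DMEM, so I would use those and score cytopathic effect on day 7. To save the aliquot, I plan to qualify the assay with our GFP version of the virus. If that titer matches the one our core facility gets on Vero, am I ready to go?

**Best answer:** No. GFP-expressing virus gives similar day 7 titers on HEK293 in DMEM and Vero in VP-SFM, but spike-expressing LaSota reads lower on HEK293. Your qualification would pass an assay that undercounts your sample, so judge any assay with the vaccine construct itself.

Ask the core for adherent Vero cells and seed 15,000 per well in serum-free VP-SFM with 4 mM GlutaMAX. The next day, add serial dilutions of your spike aliquot in medium containing 1 µg/mL trypsin. Score on days 4 and 7, and report that Vero titer, calculated by Spearman–Kärber.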